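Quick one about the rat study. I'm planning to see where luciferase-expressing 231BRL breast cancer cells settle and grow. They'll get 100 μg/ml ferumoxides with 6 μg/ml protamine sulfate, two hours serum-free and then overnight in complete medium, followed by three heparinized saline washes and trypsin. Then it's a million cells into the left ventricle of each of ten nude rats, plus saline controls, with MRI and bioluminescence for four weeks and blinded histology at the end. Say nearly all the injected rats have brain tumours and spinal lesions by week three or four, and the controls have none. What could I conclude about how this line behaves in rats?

The one thing I'd weigh is whether the iron and protamine change the cells you're tracking. To mislead you, labelling would have to create the brain and spinal pattern, whereas any toxicity would more likely give fewer or later tumours. This is a routine, generally well-tolerated loading method, the washes remove surface complexes, and the iron per cell roughly halves with each division. Widespread tumours by week three or four would themselves show that plenty of cells survived and kept dividing. Rising bioluminescence and blinded histology would also establish that the lesions are living tumour, rather than leftover iron on MRI.

So you could conclude that 231BRL cells delivered into the arterial circulation reliably colonise the brain and spine of nude rats, producing detectable lesions within three to four weeks. Histology will tell you whether the spinal deposits lie in vertebral bone, meninges or cord. You would have a reproducible rat model of metastatic seeding and outgrowth, with the line's growth extending beyond the brain.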